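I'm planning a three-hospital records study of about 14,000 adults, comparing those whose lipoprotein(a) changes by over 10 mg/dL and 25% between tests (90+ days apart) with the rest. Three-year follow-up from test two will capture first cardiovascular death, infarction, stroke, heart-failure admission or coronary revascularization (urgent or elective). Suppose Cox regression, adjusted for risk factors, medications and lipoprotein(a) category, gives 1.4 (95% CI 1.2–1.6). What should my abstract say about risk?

Elective revascularization is the softest part of your composite, because it depends on a clinician's decision. To create this association, though, it would have to be much more common in people whose lipoprotein(a) changed. If it supplied, say, a quarter of the comparison group's events and the other components were unaffected, its hazard ratio would need to be roughly 2.6. That is unlikely here. Both groups were selected for repeat testing, you adjust for the lipoprotein(a) level that might prompt a workup, and procedures are chosen on symptoms, ischemia and anatomy, with a change between tests playing little part.

Your abstract can therefore report the association directly: "Among adults with repeat lipoprotein(a) measurements, a change exceeding both 10 mg/dL and 25% was associated with a 40% higher hazard of cardiovascular death, myocardial infarction, stroke, heart-failure admission or urgent or elective coronary revascularization over three years (adjusted HR 1.4, 95% CI 1.2–1.6)." Give each group's absolute event rate alongside it, and describe the change as a marker of risk.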